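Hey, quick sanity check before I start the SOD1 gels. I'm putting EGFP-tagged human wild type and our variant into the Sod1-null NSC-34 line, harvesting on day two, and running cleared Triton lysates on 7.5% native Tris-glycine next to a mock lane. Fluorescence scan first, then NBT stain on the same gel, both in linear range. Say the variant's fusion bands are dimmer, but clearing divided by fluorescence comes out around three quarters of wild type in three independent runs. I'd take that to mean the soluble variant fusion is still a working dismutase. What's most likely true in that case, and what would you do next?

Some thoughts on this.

Could something other than the variant be clearing the stain? In ordinary cells I would worry about endogenous SOD1. An inactive tagged subunit can pair with an active native one, giving a band that both glows and clears. Your line is Sod1-null, so that partner is missing. What about mitochondrial SOD2? It is still there, but the mock lane shows where it runs and whether it overlaps the fusion.

Is fluorescence a fair denominator? I think so. EGFP normally stays fluorescent in a native gel, and both constructs carry the same tag. You scan before the stain can obscure it. Both signals come from the same gel and are in linear range, so lower loading should largely cancel. I would integrate the same fusion band regions in both images.

Do the dimmer bands undermine the reading? Not as you have worded it. They could reflect lower expression, faster degradation or loss into the Triton pellet. Your claim covers only the soluble fusion, so it holds in each case.

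Does three quarters mean slower catalysis? Not necessarily. A somewhat smaller share of molecules carrying copper would look the same. But an inactive protein should not produce that much clearing in three independent runs without a native partner.

So with that result, the soluble variant fusion is very likely a working dismutase, with roughly three quarters of wild-type activity per unit of fluorescent protein. I would run the gels as planned and report relative activity and soluble abundance separately. After that, I would blot the supernatant and pellet to start explaining why there is less soluble variant.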